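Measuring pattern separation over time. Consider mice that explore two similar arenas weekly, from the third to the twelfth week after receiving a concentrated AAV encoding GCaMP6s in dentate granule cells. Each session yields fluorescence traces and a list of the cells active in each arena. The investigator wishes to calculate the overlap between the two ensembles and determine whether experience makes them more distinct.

Overlap can be calculated as the number of cells active in both arenas divided by the number active in either. It reflects experience only if the sensor leaves excitability reasonably stable. Here that assumption is unsafe, because high levels of GCaMP6s, like jGCaMP8s, can lead to generalized seizures, chiefly six to eight weeks after delivery. Extra active cells inflate overlap, and the later decline could be mistaken for improved separation.

The main remedy lies in the preparation. Choose GCaMP6f, giving up some sensitivity for a much lower seizure risk, at the minimum usable dose established in implanted animals over twelve weeks. As the supporting evidence is modest, confirm this choice against GFP controls using 24–48 hours of EEG, EMG and video per week.

In existing recordings, inspect the population trace for a gradual build-up followed by a steep, very large rise, a prolonged plateau and a decline. Report affected animals and treat them separately, remembering that short sessions miss seizures. Finally, compare overlap with that of arena-naive mice matched for time since injection.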